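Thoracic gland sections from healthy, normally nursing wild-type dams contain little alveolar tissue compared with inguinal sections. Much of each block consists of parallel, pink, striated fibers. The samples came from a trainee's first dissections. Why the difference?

The trainee has almost certainly collected skeletal muscle along with, or instead of, the thoracic gland. Parallel pink fibers with cross-striations are characteristic, and peripheral nuclei will confirm it. The second and third glands lie against the pectoral muscles and have a thin sheet of muscle running between them, so this is an easy mistake. The fourth, inguinal gland lifts away much more cleanly. With normal nursing and good inguinal histology, there is little reason to suspect a problem with the dams.

Orientation may be making it worse. If the sample was embedded muscle side down, the first sections will be mostly muscle even when there is good gland behind it. Cut a few deeper levels, 100 to 200 micrometers apart, from one or two blocks. If alveoli appear, keep sectioning or melt and re-embed with the gland facing the blade. If it is muscle throughout, you need new tissue. Any alveoli already present should be distended and resemble those in the inguinal sections. Collapsed alveoli with shed cells would instead suggest local involution of an unsuckled gland.

For the next dissection, have someone experienced demonstrate on a lactating dam. Open the skin without entering the body wall, pin it out, and follow the nipples to the glands, which mostly come away with the skin. Lactating gland is thick, creamy pink and lobulated, and leaks milk when cut, whereas muscle is darker, flatter and visibly fibrous. Lift the gland's edge, separate it bluntly, and trim off muscle under a dissecting microscope. Spread it flat on card, fix for about 24 hours in neutral buffered formalin, and embed it broad face down. A little residual muscle is normal.

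If you don't specifically need thoracic tissue, use the fourth gland throughout. Keep the third as well if these dams are controls for a study of poor pup growth, since one position can involute without the other. Also check any frozen samples from these dissections before using them for RNA or protein, because muscle will dilute the epithelial signal. A muscle marker such as Acta1 or Ckm will reveal the affected ones.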